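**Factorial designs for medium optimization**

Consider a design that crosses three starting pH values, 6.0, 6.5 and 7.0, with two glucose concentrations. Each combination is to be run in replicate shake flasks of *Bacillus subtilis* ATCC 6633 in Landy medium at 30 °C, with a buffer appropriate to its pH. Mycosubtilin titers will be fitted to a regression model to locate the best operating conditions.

A hastily built model may report that acidity harms production and put the optimum at pH 7.0. This error arises when MES is assigned to the acidic flasks and MOPS to the neutral ones. Buffer identity then changes along with pH, and the model credits pH with both effects. Replication cannot untangle them.

The buffer effect is large. In ordinary Landy medium starting at ph 6.5, the mycosubtilin titer with 100 mM MES is approximately one sixth of that with 100 mM MOPS. Unequal drift may contribute, but inhibition by the MES reagent persists at constant pH. When both are buffered with MOPS, a culture started at 6.5 actually outproduces one started at 7.0. The size of any MES penalty at pH 6.0 or in a modified medium is not established, so multiplying the MES results by six is not a valid repair.

Remove the confounding at the design stage.

1. Put 100 mM MOPS, or 20.9 g/L of the free acid, into every medium, and exclude MES.
2. Adjust each portion to its assigned starting pH. Include the standard Landy recipe at pH 6.5 as the reference.
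3. Inoculate from a common preculture and randomize positions on the shaker.
4. Measure pH at every sampling. Expect the reference to drift by slightly less than one unit. MOPS has little capacity near pH 6, so interpret the factor as starting pH and report the trajectories.
5. Assay mycosubtilin and surfactin as separate responses, continuing past 48 hours. In the reference medium, mycosubtilin is maintained while surfactin rises steeply late in the run. From pH 7.0, mycosubtilin and biomass decrease in stationary phase, so one late sample would mix production with loss.
6. Fit the model to peak mycosubtilin titers, noting when each peak occurs.

Use MOPS at pH 6.5 as the operating condition unless this single-buffer design identifies a better one.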